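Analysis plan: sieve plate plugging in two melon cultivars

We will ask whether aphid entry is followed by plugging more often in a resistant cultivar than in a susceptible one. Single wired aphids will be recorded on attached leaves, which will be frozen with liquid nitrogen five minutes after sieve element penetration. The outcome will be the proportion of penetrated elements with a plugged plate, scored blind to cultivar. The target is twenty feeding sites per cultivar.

The usual first choice would be to pour onto the aphid, but this risks losing the stylets that make a site scorable. Retention on melon is reportedly better from the far face, so we will orient each leaf aphid-down and pour on its top. Leaves without stylets will count as missing, never as unplugged. Since the yield cited for this technique is only about one in two or three, we will schedule at least 40 to 60 freezes per cultivar, plus a dissection allowance, and continue until each has twenty scorable sites.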